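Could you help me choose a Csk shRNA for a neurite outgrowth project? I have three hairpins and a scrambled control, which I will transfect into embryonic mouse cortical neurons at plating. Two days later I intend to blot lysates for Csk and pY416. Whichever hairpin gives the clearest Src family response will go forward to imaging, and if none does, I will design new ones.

Your choice hinges on whole-lysate pY416 in cortical neurons, and that signal barely changes when Csk is knocked down. You could discard three good hairpins. What does increase is the share of pY416 that co-purifies with surface proteins, so build your selection around that.

1. Prepare replicate cultures for each hairpin, paired with scrambled controls from the same dissection.
2. On day two, treat the intact neurons with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C. Quench twice with 50 mM glycine in PBS.
3. Lyse in 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100, with EDTA-free protease and phosphatase inhibitors. Above all, keep SDS out. The kinases are inside the cell and escape labeling, so you recover them only while they remain bound to labeled proteins.
4. Leave the lysates on ice for an hour, sonicate, and spin at 5,000 × g for five minutes at 4°C. Save part of each supernatant as input.
5. Incubate the remainder with 1% streptavidin-Sepharose slurry for an hour at 4°C. Wash with 50 mM Tris, 150 mM NaCl and 2 M urea.
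6. Blot pull-downs and inputs for pY416 on the same membrane, and check Csk in the inputs. Match labeling, capture and loaded proportions across hairpins.
7. Divide each pull-down signal by its input, and compare the result with the paired control. Tabulate the two signals as well, since division hides a rise common to both.

A higher ratio tells you that more of the active kinase is associated with surface proteins. That could reflect activation at the membrane or extra binding of kinase that was already active, and you need not settle which to choose a construct. Take forward the hairpin that reliably lowers Csk and most consistently raises pull-down pY416 relative to input.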